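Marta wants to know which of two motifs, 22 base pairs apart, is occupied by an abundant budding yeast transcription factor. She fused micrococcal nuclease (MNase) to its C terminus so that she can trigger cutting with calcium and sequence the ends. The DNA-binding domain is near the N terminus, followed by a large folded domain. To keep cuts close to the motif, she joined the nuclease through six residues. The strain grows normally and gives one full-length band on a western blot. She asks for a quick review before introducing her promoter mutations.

Marta should first rebuild the fusion with the established linker of about 33 residues, triple FLAG and cloning residues included, followed by MNase residues 83–231. The nuclease hangs from the protein's terminus, and her folded domain may hold that terminus well away from DNA. Six residues could give her no cutting at all. Even when a trimmed linker works, it may leave the pattern unchanged.

Her growth test and blot cannot show that the nuclease reaches DNA. Before deriving any mutants, she should run genomic DNA on a gel with and without calcium. A working fusion of an abundant factor gives a smear by about 2.5 minutes, when free nuclear MNase has barely acted.

If she needs a different pattern, an N-terminal fusion is the more promising change. She can then average cuts around strong, isolated, identically oriented motifs and use that single-site shape, with each motif mutated separately, to interpret her pair.

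The evidence on linkers covers few proteins, and some tolerate short ones. Her existing strain is worth testing, but only beside the long version.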